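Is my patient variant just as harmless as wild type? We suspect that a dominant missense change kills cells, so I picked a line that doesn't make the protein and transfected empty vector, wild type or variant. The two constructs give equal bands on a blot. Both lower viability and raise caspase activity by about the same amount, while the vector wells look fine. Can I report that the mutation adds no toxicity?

Not yet. Your cells may make a paralog that does the same job. Adding wild type could then push total activity to harmful levels, hiding the variant's own toxicity.

If a paralog is abundant, repeat all three transfections after control siRNA and after paralog siRNA. Confirm depletion, divide each readout by vector given the same siRNA, and test whether knockdown widens the gap between variant and wild type. If wild type returns to baseline while the variant still kills, that supports a toxic gain of function. Evidence for such masking is limited, so let these six conditions decide.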